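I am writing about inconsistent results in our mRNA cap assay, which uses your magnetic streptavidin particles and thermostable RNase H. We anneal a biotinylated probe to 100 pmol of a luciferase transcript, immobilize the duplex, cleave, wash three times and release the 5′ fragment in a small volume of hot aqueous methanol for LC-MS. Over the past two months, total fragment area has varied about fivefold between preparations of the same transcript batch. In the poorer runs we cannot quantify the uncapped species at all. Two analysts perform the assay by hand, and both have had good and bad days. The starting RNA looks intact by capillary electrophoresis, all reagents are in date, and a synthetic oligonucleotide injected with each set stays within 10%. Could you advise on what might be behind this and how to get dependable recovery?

The likeliest cause is the small-volume release step, since your controls largely clear the transcript and instrument. I would check these in order:

- Elution varies with leftover wash, evaporation and cooling. Spin briefly, remove the last droplets without drying the particles, and resuspend in 100 µl of eluent. Heat tightly capped at 80 °C for three minutes and separate while hot. Repeat, pool, dry and redissolve in a fixed volume.
- Washing may strip the fragment, so keep low-salt washes cool and timed.
- Capture or cleavage may be incomplete. Keep the particles suspended and total probe below their capacity.

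Save every fraction from one run. Fragment in the second eluate or desalted washes locates the loss, while uncut transcript suggests annealing, capture or cleavage. If variation persists, cleave in solution before capture.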